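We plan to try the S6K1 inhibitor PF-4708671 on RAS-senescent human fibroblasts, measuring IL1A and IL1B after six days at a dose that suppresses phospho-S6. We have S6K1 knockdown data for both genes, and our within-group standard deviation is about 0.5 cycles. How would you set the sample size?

Everything you know about the likely response comes from depleting a protein that you now intend to inhibit. Those interventions can have quite different consequences, even when a substrate confirms that the drug is active. Using your knockdown figure could therefore leave the experiment too small, and a modest benefit would pass for none.

That is the danger with another inhibitor, LY2584702, in this model. It suppresses phospho-S6 but only nudges IL1A and IL1B down, while loss of either S6 kinase lowers cytokines with little effect on phospho-S6. The reason is unknown, and your compound may differ, so it needs its own pilot.

Split several independent inductions between vehicle and drug, with combined S6K1/2 knockdown and 25 nM Torin1 as positive controls. Provisionally assume a 20% fall. Unpaired, that takes about 48 replicates per group at your variability. Paired, allow 9.5(s/0.32)² + 3 inductions, with s the standard deviation of the paired ΔCt differences. If that is unaffordable, aim to exclude a large effect with a confidence interval.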